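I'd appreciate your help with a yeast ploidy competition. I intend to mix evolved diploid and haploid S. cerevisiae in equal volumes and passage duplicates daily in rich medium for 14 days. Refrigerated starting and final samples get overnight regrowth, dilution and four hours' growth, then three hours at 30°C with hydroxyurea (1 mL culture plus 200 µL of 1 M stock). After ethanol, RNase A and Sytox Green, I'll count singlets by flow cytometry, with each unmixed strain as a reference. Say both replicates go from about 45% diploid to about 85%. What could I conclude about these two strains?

I picture a haploid cell leaving the refrigerator. It has sat in stationary phase, perhaps two weeks longer if it came from the starting sample, but yeast tolerates that well. It wakes, divides overnight, and is cycling again four hours after dilution. Could storage and regrowth favour its diploid neighbour? Slightly, but moving from 45% to 85% is a sevenfold change in odds. That would require a large strain difference in cold survival, since both samples otherwise receive the same recovery.

Next the cell meets about 167 mM hydroxyurea. If it has already replicated its DNA, it resembles a G1 diploid, which is the ambiguity I care about. But it goes on to divide, and both mother and daughter stall early in the next S phase. Three hours is roughly two normal cycles, so haploids should collect near 1C and diploids near 2C, where ethanol fixes them. Some will lag or leak through, but the unmixed references will show how many, and that error should be far smaller than forty percentage points.

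I also wonder whether the cell's descendants stay haploid for two weeks. Spontaneous diploids would be counted as the competitor. However, starting from rare events, they would need a large advantage to supply this much of both cultures within roughly 100 to 140 generations. A substantial existing diploid subpopulation would show in the haploid reference, and passaging that strain alone would cover the remaining possibility.

I would conclude that this diploid strain outcompetes this haploid strain under your passage conditions. The log odds rise by about 1.9, or 0.14 per day, giving a rough advantage of 1.4 to 2% per generation for daily dilutions of 1:1,000 to 1:100. I would not attribute that to ploidy itself, because the evolved strains can also differ in other mutations.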